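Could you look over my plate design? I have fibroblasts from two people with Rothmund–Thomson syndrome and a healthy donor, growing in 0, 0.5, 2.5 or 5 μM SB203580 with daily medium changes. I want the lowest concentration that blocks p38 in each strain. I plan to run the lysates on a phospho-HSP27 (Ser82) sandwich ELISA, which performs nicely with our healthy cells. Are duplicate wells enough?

Change the readout first. In Rothmund–Thomson fibroblasts, Ser82 phosphorylation can stay high with p38 blocked, so your ELISA could make an effective dose look useless, however well it performs in healthy cells.

Blot lysates from young, cycling cultures at each concentration for total MK2, p38's direct substrate, resolving 45–50 kDa well. The vehicle lane must show a doublet. Choose the lowest dose that removes the upper, activated band and leaves the lower one. Evidence for this mismatch is limited, so compare both readouts, and keep the ELISA only for strains where they agree.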